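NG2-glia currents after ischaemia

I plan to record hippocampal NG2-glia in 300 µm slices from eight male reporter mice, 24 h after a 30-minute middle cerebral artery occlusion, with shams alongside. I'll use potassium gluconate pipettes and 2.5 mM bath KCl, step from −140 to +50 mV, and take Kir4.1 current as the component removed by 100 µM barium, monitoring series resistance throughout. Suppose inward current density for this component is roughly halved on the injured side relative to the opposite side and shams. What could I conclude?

Your reading depends first on what barium removes. At 100 µM it blocks Kir4.1 almost completely at negative potentials, although it also blocks Kir2 channels and can slightly affect some two-pore channels. For those to explain your result, they would have to supply at least half the control barium-sensitive current and then vanish. That is unlikely in NG2-glia, where Kir4.1 dominates the inward current. Incomplete block would scale both groups similarly unless ischaemia greatly changed barium sensitivity. Sulfate in the bath can precipitate barium, so use magnesium chloride and let the block reach a plateau.

The pipette and bath solutions also do more than their intended jobs. Gluconate gives a junction potential of roughly 15 mV, and 2.5 mM potassium limits Kir conductance and puts reversal near −100 mV. Dialysis can cause rundown, which your subtraction would count as barium-sensitive current. These effects are shared across groups when solutions and timing match, so they shouldn't create a twofold difference. Series resistance, if comparable, compresses the larger control currents more and would tend to understate the loss.

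Finally, consider which cells the reporter gives you and what you divide by. NG2 reporters can label pericytes and some macrophages after injury, but morphology and the current profile should readily separate these. Reactive NG2-glia can also enlarge, lowering density without losing channels. Capacitance would have to double to explain everything, which is unlikely by 24 hours, and reporting it alongside absolute current will show its contribution.

You could reasonably conclude that barium-sensitive inward current density, predominantly Kir4.1, is roughly halved in hippocampal NG2-glia on the injured side at 24 hours in these male mice. Agreement between the opposite side and shams argues against a general effect of surgery or slicing. The recordings would not tell you whether the cause is reduced expression, internalisation or altered gating, or whether the loss contributes to injury.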